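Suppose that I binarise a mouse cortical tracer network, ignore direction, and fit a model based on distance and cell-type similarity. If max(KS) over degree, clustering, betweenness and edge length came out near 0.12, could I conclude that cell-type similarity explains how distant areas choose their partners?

You would be using a global score to support a claim about one class of connection. That fails whenever the score is much more responsive to other classes, because success on those hides failure on yours.

In human tractography networks, max(KS) suffers more when short edges are moved than when long ones are, with lengths preserved, probably because more triangles get broken. Moving the long ones nevertheless displaces hubs more. I can only suspect this in mouse tracer data, but your 0.12 might accompany almost entirely wrong distant partners.

So no: the score may mainly reflect local wiring, and long-range accuracy needs its own test. Calibrate it by length-matched rewiring in shortest-first, longest-first and random order, averaging about 30 runs, to see which errors it notices. Then report degree rank correlation and the share of real edges recovered in mouse-sized length bands. Your claim needs long-edge recovery that beats both a distance-only model and one using spatially smoothed random maps.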